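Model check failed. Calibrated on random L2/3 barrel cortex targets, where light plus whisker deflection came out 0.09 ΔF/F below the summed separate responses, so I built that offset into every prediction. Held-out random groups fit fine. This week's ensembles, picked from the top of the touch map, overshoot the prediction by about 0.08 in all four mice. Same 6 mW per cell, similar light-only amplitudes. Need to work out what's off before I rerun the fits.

My best bet is that the offset doesn't transfer to touch-selected cells. Overshooting by 0.08 after subtracting 0.09 means these ensembles sum almost linearly, as cells well driven by the contralateral whiskers tend to. Net suppression from whisker-evoked inhibition falls mainly on untuned and ipsilateral-preferring cells, which make up most of a random group. Matched power and light-only amplitudes argue against a dose problem, and four mice make chance unlikely.

I'll first plot combined minus light-only minus whisker-only against touch responsiveness for every target, using independent trials to estimate tuning. It should approach zero in the most responsive cells. If touch-responsive cells within the random groups also sum linearly, I need a per-cell tuning term. If they only do so when stimulated together, I need an ensemble term.

Two artifacts need checking. If I reused the selection trials for whisker-only amplitudes, those are inflated, although that would cause undershoot, so it can't explain this. Indicator nonlinearity could, since GCaMP can be supralinear at low spike counts. I'll compare cells at matched summed amplitudes and see whether the difference survives deconvolution.

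Because the touch ensembles all ran this week, I'll also interleave both group types in one session, tracking whisking and running. If random groups have lost their offset too, I'm looking at a state or rig change. Otherwise I'll refit with the tuning term, validate by leaving out one mouse at a time, and keep separate offsets as the fallback, starting at zero for well-driven cells and about 0.1 ΔF/F for the rest.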